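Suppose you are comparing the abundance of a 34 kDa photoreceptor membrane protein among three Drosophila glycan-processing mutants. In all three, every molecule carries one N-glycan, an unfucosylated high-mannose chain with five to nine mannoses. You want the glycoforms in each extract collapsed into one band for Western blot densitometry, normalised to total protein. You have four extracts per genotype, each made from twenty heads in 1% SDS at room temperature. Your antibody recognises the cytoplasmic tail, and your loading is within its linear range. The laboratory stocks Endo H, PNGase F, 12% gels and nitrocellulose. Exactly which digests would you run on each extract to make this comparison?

Densitometry measures antibody signal in a band, and you want that signal to stand for all of the protein in the extract. The link would break if digestion collapsed the glycoforms in one mutant but left some outside the band in another. So first match the enzyme to the sugars. Endo H cuts high-mannose chains, including the usual five-mannose form, and leaves one GlcNAc on the protein. PNGase F removes the whole chain. Insect glycans can defeat either enzyme, since trimmed paucimannose chains resist Endo H and core alpha-1,3 fucose blocks PNGase F, but your stated structures exclude both problems. Either enzyme should give one band, and using both adds no information about abundance.

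Next consider whether the enzyme will work in the extract. PNGase F is inhibited by SDS and needs a nonionic detergent added to protect it. Endo H tolerates SDS at the concentrations of an ordinary denaturing digest, so simple dilution into its buffer is enough. The customary boiling step can aggregate membrane proteins, and your protein is already solubilised in SDS, so there is little reason to introduce it.

Finally, could signal change without abundance changing? The antibody binds the cytoplasmic tail, away from the glycan, so digestion should not alter recognition. Loading is within the linear range, and four independent extracts provide biological replication. Removing one chain shifts the protein by only one to two kilodaltons, but you are measuring the collapsed band, not interpreting that shift. Undigested partners for every extract would double the lanes to describe glycans you already know.

Run one Endo H digest per extract, twelve in total. Dilute equal amounts of protein into the supplier's reaction buffer to its recommended SDS level, digest at 37 °C without boiling, and quantify the single band against total protein. I am confident this is sufficient for the glycans you describe.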